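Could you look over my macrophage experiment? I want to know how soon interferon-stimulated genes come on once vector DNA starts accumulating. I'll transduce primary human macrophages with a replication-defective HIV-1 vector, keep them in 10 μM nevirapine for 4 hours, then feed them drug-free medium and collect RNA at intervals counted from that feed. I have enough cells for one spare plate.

Spend the spare plate on finding out whether the feed really starts DNA synthesis. With a VSV-G-pseudotyped vector in 293T cells, your dose and duration leave synthesis suppressed after the medium is replaced. Whether macrophages behave that way is an open question, but if they do, a late start would look like slow sensing.

1. Set up four transduced groups: no drug, drug throughout, a pulse ended by one medium change, and a pulse ended by several washes.
2. Harvest DNA at removal and 2 and 4 hours afterward. Add later harvests, since reverse transcription is slow in macrophages.
3. Measure late cDNA by qPCR, and note when each pulsed group begins climbing away from the continuously treated one, using the drug-free cells as your guide to normal pace. Final yield can mislead, because particles may decay during the pause.

If both pulsed groups resume promptly, keep your schedule. If only the washed group does, add the washes. If neither does, try a briefer pulse and repeat this check before collecting RNA.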